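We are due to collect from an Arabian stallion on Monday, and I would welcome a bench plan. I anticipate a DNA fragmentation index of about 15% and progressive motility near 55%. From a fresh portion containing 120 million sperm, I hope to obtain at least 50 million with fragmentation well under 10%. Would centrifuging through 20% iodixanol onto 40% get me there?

Put the semen into a 30% iodixanol layer between your other two, and recover the sperm from the 20%/30% interface. With only 20% and 40%, dead and fragmented cells would gather in the same band as the good ones, leaving you close to 15%. At 30%, most good cells float upward and most damaged cells settle onto the 40%.

Prepare the outer layers from 60% stock and isotonic buffer, at 2:1 for 40% and 1:2 for 20%. Double the volume of your gel-free semen with warm extender, then double it again with stock. In each 15 ml tube, stack 2 ml apiece of 40%, semen mixture and 20%, working upward. Run at room temperature for 20 minutes at 1,000 × g. Skim off the surface band and aspirate the middle one, leaving the bottom band alone.

You can expect a little over 60 million sperm, fragmentation around 5% and progressive motility of 65–70%. A heavily fragmented ejaculate would return only about a fifth of its cells, but at the quality you anticipate, proceed with the 120 million.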